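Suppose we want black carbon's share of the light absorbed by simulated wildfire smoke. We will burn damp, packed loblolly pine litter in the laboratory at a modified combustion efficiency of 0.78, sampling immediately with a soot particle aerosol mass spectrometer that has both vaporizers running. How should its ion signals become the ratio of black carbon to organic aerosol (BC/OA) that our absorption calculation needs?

The instrument registers BC as carbon clusters, but its laser probably also chars organics into more clusters. Write the apparent signal as T = S + L, where S covers C₁⁺–C₄⁺ and L covers everything larger. In this smoldering smoke, L ≈ 0.9T, so T ≈ 10S. BC/OA based on T exceeds thermal-optical values, whereas the ratio based on S agrees with them. That agreement leaves the accuracy of absolute BC mass unsettled. Therefore calculate BC/OA from m/z 12, 24, 36 and 48 alone, and verify it against parallel filters before apportioning absorption.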